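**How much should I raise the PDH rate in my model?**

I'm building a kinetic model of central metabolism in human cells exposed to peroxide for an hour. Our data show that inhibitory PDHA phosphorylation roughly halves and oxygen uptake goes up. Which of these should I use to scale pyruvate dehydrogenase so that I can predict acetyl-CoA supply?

**Best answer:** Scaling by either readout is common, but here it probably gives the wrong direction. Peroxide reversibly oxidizes three cysteines on PDH's DLAT subunit, which can lower activity despite dephosphorylation. Meanwhile, glutamine can drive the extra oxygen uptake.

Measure PDH directly in mitochondria prepared with phosphatase inhibitors and no added reductants, since those could undo the oxidation. Multiply your baseline PDH capacity by the ratio of treated to untreated activity, each normalized to protein. Expect a factor below one, but reports are mixed, so measure yours before fixing the parameter.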